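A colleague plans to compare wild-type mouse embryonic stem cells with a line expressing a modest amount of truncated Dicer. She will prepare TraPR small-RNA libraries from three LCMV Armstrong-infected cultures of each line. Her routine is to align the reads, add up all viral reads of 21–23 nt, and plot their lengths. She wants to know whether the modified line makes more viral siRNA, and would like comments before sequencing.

The plan needs a second count that leaves out terminal reads carrying a non-templated 5′ G. In LCMV-infected spleen, these reads form a 20-nt peak. In stem-cell TraPR libraries, abundant 21-nt terminal reads fall inside her window and pull the apparent siRNA peak to 21 nt. Her sum may therefore overstate siRNAs. It would suffice for detecting a large rise with abundant truncated Dicer, but her difference could be small. I recommend these steps.

First, align 18–32-nt reads to a combined mouse and viral reference with intact termini, permitting soft-clipping. In STAR, require at least 16 matched bases and a mismatch fraction no higher than 0.1. Include up to three clipped bases in each read's length, count multimappers once, and normalize per million 18–32-nt reads.

Second, flag reads starting at any segment terminus with the extra G. Reverse-strand records show it as a trailing C. Inspect the reference, since a G already included there will align as a match.

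Third, assess 22-nt phasing on each strand, both across the segment and within the terminal 100 nt, where a strong signal could otherwise be missed. Reads piled on a terminus share a register regardless of origin, so look for further 22-nt steps inward before crediting Dicer. Internal reads need only the usual length, strand and phasing checks.

Fourth, and most important, compare counts, peaks and phasing with and without flagged reads in each culture. This tests whether her conclusion rests on them. It cannot tell breakdown fragments from Dicer products, and the filtered figure is not proven to be more accurate. She should reject flagged 21–23-nt reads as siRNAs only if they persist at similar levels in total small RNA from matched Dicer-null cells, normalized to spike-ins and viral RNA load, since Dicer loss removes most miRNAs.

If every conclusion holds, she should keep her routine count. If one changes, she should present both.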